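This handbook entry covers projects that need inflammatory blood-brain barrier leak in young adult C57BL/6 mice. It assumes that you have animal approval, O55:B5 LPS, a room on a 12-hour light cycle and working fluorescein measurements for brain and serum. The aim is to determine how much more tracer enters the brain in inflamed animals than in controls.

1. Use two low doses rather than escalating one. A lone evening injection tends to be ineffective at 3 mg/kg and sometimes fatal at 5 mg/kg.
2. Administer 2 mg/kg intraperitoneally an hour after lights-off, under red light, because morning treatment produces little cortical or hippocampal leak. Controls receive vehicle alongside.
3. Give the identical amount at that hour the next day. This repeat is what makes leak consistent at a survivable dose. The mice still become ill, so monitor weight and humane endpoints.
4. Wait 24 hours, then inject sodium fluorescein subcutaneously (100 µL, 100 mg/mL). Larger tracers are unlikely to enter.
5. Anesthetize 45 minutes later, sample serum and perfuse with cold heparinized PBS to clear vascular dye. Divide tissue dye per gram by serum dye per microliter to allow for differences in exposure.
6. Confirm survival and separation from controls in a small cohort before scaling up, since experience across labs is mixed. Recheck for females or other ages, strains or serotypes, because the limited evidence concerns two-month-old males.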